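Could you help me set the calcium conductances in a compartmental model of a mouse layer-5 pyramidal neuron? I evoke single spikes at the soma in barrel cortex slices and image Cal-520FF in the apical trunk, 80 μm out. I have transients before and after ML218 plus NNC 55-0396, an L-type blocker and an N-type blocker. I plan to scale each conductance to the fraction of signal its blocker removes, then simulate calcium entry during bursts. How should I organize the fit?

Measure the dendritic spike before fitting, because those fractions represent channel shares only if block is selective and the spike stays unchanged. Here, your T-type mixture can shrink it, probably inflating the T-type share. N-type block can widen it through lost BK potassium channel activation, raising calcium and implying a negative conductance.

For each drug, image voltage at 80 μm with identical delivery. Load JPW1114 for 30 minutes, repatch without dye, record at 20 kHz, correct bleaching and average about four trials in each of 8–10 cells. Compare heights, align peaks, and judge drug-minus-control differences at 0–0.5, 0.5–1 and 1–2.5 ms against prestimulus noise.

If calcium rises or the spike widens early, apply 1 μM iberiotoxin before the calcium blocker. Calculate 1 − (signal with both)/(signal with iberiotoxin). A switch from increase to decrease supports coupling. Fit that value only to simulations with BK disabled, since it describes a broadened spike.

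If the spike shrinks, leave that conductance unresolved and try a chemically unrelated blocker. Findings vary between labs, so let your own voltage recordings decide which fractions enter the model.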